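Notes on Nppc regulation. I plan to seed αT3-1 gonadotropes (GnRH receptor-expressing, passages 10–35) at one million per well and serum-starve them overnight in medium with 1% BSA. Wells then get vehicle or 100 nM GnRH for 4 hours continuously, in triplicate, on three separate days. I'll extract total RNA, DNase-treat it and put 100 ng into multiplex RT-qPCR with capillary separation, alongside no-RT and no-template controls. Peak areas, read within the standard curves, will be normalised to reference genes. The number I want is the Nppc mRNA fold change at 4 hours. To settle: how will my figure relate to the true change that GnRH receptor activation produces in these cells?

The signal begins with GnRH reaching its receptor, so the first risk is that a flat result reflects failed stimulation. Some peptide will be degraded or adsorbed, but 100 nM is well above the low nanomolar range in which the receptor responds, and BSA limits losses to plastic. Roughly 90% or more would have to disappear early to matter much. Responsiveness can drift with passage, but αT3-1 cells ordinarily respond strongly, and partial downstream desensitisation is part of their real response to continuous exposure.

New Nppc transcript is then exported, translated or degraded. Secretion removes CNP peptide but leaves the mRNA inside the cell, and total RNA extraction recovers both nuclear and cytoplasmic pools. Message that decays before harvest is properly absent from a 4-hour measurement. Losses during extraction and reverse transcription should be similar in both groups and cancel in the ratio, while DNase and the no-RT controls cover genomic DNA.

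The remaining risk is that the assay hides induction. Multiplex competition or detector saturation could compress differences, but capillary separation distinguishes the products by size, and reading within the standard curves guards against compression. Reference genes would have to double alongside Nppc to conceal a twofold induction. That is unlikely across several genes in 4 hours, and it would show in their signals at fixed RNA input.

The measured figure should therefore track the true fold change in Nppc mRNA after 4 hours of continuous GnRH, within experimental scatter and with no substantial bias expected in either direction. A value near one would most likely mean little net change at that time, and measuring a responsive transcript such as Egr1 or Atf3 could document stimulation. The figure applies to this exposure and time point, since pulses or other harvest times could give different responses.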